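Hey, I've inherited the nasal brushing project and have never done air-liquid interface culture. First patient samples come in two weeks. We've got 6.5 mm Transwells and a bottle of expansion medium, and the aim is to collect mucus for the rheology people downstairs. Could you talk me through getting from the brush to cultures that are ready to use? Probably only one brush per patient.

Allow six weeks. Order ALI medium (such as PneumaCult-ALI), supplements and collagen now, and practise on commercial or consented volunteer cells.

Collect the brush into cold medium with antibiotics and amphotericin. That day, agitate the cells off, spin at 300 g for five minutes and seed a collagen-coated T25 in expansion medium. Passage at 70 to 80% confluence, freezing spares as your backup.

Seed about 50,000 cells per coated 0.4 µm insert, with 200 µl above and 500 µl below. Once fully confluent, remove the apical medium and feed ALI medium underneath every two days. Expect cilia and mucus in three to four weeks.

Wash weekly with warm PBS, but collect accumulated mucus undiluted for rheology, using a positive displacement pipette. Inserts yield only microlitres, so plan to pool.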